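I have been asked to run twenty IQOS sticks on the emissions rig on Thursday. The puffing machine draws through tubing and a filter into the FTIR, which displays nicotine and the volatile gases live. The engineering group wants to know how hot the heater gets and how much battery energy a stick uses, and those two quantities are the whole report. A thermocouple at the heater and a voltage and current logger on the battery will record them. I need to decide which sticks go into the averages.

My default is to run the series straight through and average everything. That would be a poor way to handle nicotine on this rig. With IQOS, nicotine peaks alongside the other gases at the start of a run and then comes later with each stick, probably because some settles in the sampling path and evaporates afterwards. For a nicotine yield I would work from the opening three or four sticks and use pad collection to find out whether the figure was accurate.

But where do my two numbers come from? The thermocouple sits at the heater, and the logger sits on the battery. Both measure the device itself, upstream of the tubing and filter. The time at which nicotine reaches the FTIR enters neither calculation, so it gives me no reason to prefer stick two to stick nineteen.

The ordinary procedure will do, then.

1. I will check the thermocouple calibration, zero the current channel and synchronise both loggers with the puffing machine.
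2. I will set the puff volume, duration and interval, and make the routine leak and flow checks, since airflow cools the heater.
3. I will start each stick with the holder recharged and cooled to the same temperature.
4. I will log from switch-on to switch-off, so that preheating is included.
5. For each stick, I will extract the maximum temperature and the mean over the puffing period. I will get energy in joules by summing voltage times current times the sampling interval in seconds, then divide by 3,600 for watt-hours.
6. I will plot the results in run order and report their means and standard deviations.

Stopping after four sticks would only cost me sixteen good replicates. I will book one session and use all twenty.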